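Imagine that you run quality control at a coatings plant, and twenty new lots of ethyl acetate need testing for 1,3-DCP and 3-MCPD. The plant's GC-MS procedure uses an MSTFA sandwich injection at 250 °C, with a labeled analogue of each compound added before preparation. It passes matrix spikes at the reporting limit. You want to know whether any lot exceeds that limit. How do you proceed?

Those passing spikes at the reporting limit, backed by a labeled analogue for each compound, settle the matter. Recall that a hot inlet costs sensitivity in this kind of silylation compared with one near 100 °C. Results differ between labs, so when you develop a new method, you compare raw areas at both. Here, though, proportional losses cancel, and the procedure already measures the level you care about. A bigger peak would not change your decision. Leave the inlet at 250 °C and test the twenty lots.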